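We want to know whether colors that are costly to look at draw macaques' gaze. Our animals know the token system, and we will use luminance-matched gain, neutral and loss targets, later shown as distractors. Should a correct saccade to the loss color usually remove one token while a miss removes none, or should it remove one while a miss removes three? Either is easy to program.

Many would worry that a brighter target will attract the eyes regardless of training, but your luminance matching deals with that. What separates your options is how success compares with failure. When every outcome is bad, a learner probably strengthens whichever action limits the damage, even if the experimenter calls that action punished.

In your second option, looking at the loss color leaves the monkey two tokens better off. I would suspect that this inflates later capture, which you would then credit to loss. Only the first option makes looking costly.

Take the first, with errors and timeouts worth zero for all colors. As a starting point, have correct loss responses remove a token 80% of the time and add one 20% of the time. Reverse this for gain, and leave neutral at zero. People playing for small sums largely keep responding under such rules, but a practiced monkey may learn to refuse, so pilot it and plot accuracy and timeouts by color and block.

If responding holds up, keep a tally of correct saccades per color and always show the color that is behind, breaking ties randomly. Otherwise, weak capture could simply reflect fewer selections. You can't ask a monkey whether it skipped targets deliberately, so continue those plots throughout training, and treat a selective rise in loss-color timeouts as a possible sign of withholding, though learned suppression of that color could produce it too.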